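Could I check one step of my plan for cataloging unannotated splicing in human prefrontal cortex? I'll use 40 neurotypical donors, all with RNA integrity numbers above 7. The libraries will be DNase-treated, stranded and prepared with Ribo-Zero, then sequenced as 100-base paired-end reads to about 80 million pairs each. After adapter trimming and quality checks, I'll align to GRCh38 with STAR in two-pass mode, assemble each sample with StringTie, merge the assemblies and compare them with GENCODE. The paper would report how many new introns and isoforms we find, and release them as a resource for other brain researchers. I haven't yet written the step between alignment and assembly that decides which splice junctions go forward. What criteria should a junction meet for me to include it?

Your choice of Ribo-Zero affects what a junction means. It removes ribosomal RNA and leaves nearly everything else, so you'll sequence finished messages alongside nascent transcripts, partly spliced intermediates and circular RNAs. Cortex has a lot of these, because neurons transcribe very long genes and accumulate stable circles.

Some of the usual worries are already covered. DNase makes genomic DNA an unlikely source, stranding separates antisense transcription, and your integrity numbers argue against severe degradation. Alignment deserves a closer look, because keeping nascent RNA also means sequencing a great deal of repetitive intronic sequence. What will STAR do with an Alu read carrying a few edited or polymorphic bases? It may fit the first part to one copy and the rest to a similar copy nearby, calling the gap an intron. Similar copies can provide long overhangs and canonical ends by chance, and the same mistake can recur across donors. There is a real risk that such junctions would pass ordinary filters and enter your resource.

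So, besides a canonical motif and unique read support in several donors, I'd require each junction to pass a repeat screen such as EASTR. A junction fails when the sequences around its two splice sites resemble each other and also occur repeatedly in the genome. Overlapping a repeat isn't enough to fail, since some real splice sites do. Strip the failing alignments from each BAM before assembly and count only what remains. Describe that catalog as splicing in total RNA, which can include intermediates and junctions within circles.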